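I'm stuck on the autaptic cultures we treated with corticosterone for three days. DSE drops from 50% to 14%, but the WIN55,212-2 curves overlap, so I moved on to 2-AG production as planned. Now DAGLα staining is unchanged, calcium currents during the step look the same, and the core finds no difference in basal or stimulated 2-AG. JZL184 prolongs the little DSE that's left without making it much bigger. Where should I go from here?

Go back to CB1. WIN is efficacious enough that its whole curve can look normal despite impaired endocannabinoid signaling, probably through receptor reserve. This may not hold in every preparation, so check with 2-AG (roughly 0.1 to 10 µM) and the partial agonist THC (0.01 to 1 µM) in treated and sister cultures. Stimulate at 0.1 Hz, since faster rates weaken THC's effect.

1. If 2-AG shifts right or THC's maximum falls, suspect reduced CB1 function, though not necessarily fewer receptors. Repeat submaximal 2-AG with 1 µM JZL184 to exclude breakdown, and check specificity with the partial A1 agonist capadenoson (30 nM). Then examine CRIP1a and try knocking it down if elevated.
2. If both are normal, my bet is impaired local production or delivery, which bulk 2-AG and total staining can miss. Compare 0.1 to 10 s steps, and try 50 µM DHPG. Normal DHPG suppression implicates calcium-triggered synthesis, so image dendritic calcium. If both fail, check DAGLα position relative to synapses.

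GRAB-eCB2.0 imaging at boutons is the fallback for testing whether 2-AG arrives. I'd put degradation last, since JZL184 didn't restore the amplitude.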